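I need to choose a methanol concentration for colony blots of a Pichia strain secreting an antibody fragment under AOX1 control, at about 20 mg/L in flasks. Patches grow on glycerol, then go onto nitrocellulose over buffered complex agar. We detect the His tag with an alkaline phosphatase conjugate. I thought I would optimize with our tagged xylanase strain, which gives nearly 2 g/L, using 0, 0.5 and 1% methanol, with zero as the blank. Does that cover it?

Optimize with the fragment strain itself, and make an empty-vector strain your blank. Expect the xylanase patches to be dark on all three plates. Leaving glycerol probably relaxes AOX1 repression enough for hours of secretion to saturate the stain, so adding smaller doses would not reveal a response in that strain.

1. Patch all three strains at 0, 0.01, 0.05, 0.1, 0.2, 0.3 and 1% methanol. Incubate the zero plate away from methanol vapor.
2. Rinse away the cells before probing, since their phosphatases also convert NBT/BCIP.
3. Give every membrane for a given protein the same development time, timing the two proteins separately. Watch from the start, as color can appear within 30 seconds.
4. Confirm that the empty vector stays pale. If it darkens, look for residual phosphatase or nonspecific antibody binding.
5. Choose the lowest dose that stains the fragment clearly. Look for a rise around 0.05–0.2% and a working dose near 0.2–0.3%.

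Full staining without methanol is thinly documented, so use your zero plate to check that expectation.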